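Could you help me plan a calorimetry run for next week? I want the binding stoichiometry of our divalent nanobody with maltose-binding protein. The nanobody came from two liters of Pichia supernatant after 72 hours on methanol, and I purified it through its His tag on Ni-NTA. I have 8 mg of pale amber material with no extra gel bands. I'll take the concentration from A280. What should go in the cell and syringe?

Fix the stock first. Amber suggests protein-bound yeast pigment, which escapes gels, resists salt and imidazole, and could skew A280 and therefore stoichiometry. Dialyze a portion into PBS and rebind it to Ni-NTA. Pass through 20 column volumes of buffered 1% lauryldimethylamine N-oxide (LDAO), then 30 of detergent-free buffer, and elute. Triton X-100 won't work. Support for this is narrow, so confirm that absorbance at 350–500 nm disappears and binding matches untreated material. Check for leftover LDAO, dialyze both partners together, remeasure concentrations, and try 5 µM nanobody in the cell with 100 µM antigen in the syringe.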